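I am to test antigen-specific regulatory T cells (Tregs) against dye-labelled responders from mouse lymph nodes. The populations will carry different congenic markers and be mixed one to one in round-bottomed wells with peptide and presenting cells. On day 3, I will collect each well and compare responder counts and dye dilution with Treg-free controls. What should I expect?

Unlabelled Tregs could contaminate the divided peaks, but the markers let me gate them out. I pause longer over reading a rate from one sampled pool, which can mislead when material lies elsewhere. Surface staining for the transporter CD36 can misrank macrophages for fat uptake, possibly because some is hidden inside.

For that trouble, responders would need somewhere unsampled to go. In a mouse they leave control nodes while Tregs appear to retain them, so suppression can resemble enhancement unless several organs are followed daily. My cells cannot leave their well, and I collect all of it.

I will keep the single day 3 harvest. Working Tregs should give fewer live responders and less dye dilution.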